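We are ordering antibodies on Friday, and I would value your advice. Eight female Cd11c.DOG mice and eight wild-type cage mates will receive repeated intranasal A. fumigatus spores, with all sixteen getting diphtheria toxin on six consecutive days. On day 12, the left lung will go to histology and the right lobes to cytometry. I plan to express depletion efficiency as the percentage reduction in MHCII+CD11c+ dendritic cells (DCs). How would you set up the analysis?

Calculate the change for each subset, because your overall figure will show no reduction even with active toxin. Under this regimen, a gain in CD64+ inflammatory DCs cancels the conventional DC loss, in the CD11b+ gate too.

Include XCR1, CD11b, Mgl2 and CD64 in Friday's order, plus MerTK and Siglec-F for excluding macrophages. Compare numbers and proportions of XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs with the cage mates' values. Treat fewer conventional DCs alongside more CD64+ DCs as a working depletion, and put both findings beside the total.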